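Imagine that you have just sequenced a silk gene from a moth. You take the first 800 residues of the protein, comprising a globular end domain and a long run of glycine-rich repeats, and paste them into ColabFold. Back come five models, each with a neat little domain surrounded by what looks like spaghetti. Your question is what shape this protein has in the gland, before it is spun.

Before you answer "disordered", count the sequences aligned at each residue, ignoring gaps. Does that count plunge where the repeats begin? Then your spaghetti may be the work of the default search, MMseqs2, which all five models relied on. Give the unmasked fragment to Jackhmmer, searching UniRef90, small BFD and MGnify. You may get hundreds of times more sequences. Make sure they span the repeats, and predict again. Success isn't guaranteed, but if one fold keeps returning, even at modest confidence, you have a hypothesis to test by NMR on unspun silk.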